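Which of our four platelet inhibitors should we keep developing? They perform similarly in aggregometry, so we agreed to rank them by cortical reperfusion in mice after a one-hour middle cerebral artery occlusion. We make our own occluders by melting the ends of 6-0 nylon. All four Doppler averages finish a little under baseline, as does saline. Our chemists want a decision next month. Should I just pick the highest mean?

Coat your occluders with collagen and retest before ranking anything. Repeatedly dip the rounded ends in 1 mg/ml fibrillar collagen, the aggregometry kind, and air-dry, targeting about 5 µg each by batch weighing.

With bare nylon, blood returns so well unaided that your ranking may be mostly noise. Collagen activates platelets and can leave around 60 points of baseline flow to win back, compared with under 20, giving good compounds room to stand out. The approach has little validation, so verify that saline controls stay underperfused relative to those given equally thick uncoated occluders.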